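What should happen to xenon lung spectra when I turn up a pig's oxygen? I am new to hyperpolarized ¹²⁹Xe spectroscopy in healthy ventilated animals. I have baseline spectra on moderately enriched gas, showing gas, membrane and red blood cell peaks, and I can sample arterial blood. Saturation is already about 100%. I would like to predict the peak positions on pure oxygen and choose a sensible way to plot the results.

Expect the red blood cell (RBC) peak to drop roughly 2 ppm between 40% and 100% oxygen. Human calibrations would suggest a rise that levels off at full saturation, but pigs go in the other direction and appear to keep going. Hemoglobin differences might explain this, although that is unproven.

Put arterial oxygen pressure (PaO₂) on your horizontal axis, since saturation would stack all your points at 100%. From about 180 to 390 mmHg, a working estimate in ppm is 208.8 − 0.01 × (PaO₂ − 180).

Give each setting about 20 minutes, keep inflation the same, and take a blood gas immediately before acquiring. Make sure your fitting bounds extend comfortably below 207 ppm.

Plot the RBC-membrane gap too. The membrane peak should remain around 197 ppm, so a true response closes the gap from about 12 to 10 ppm, whereas reference drift leaves it unchanged.

The evidence is still slim. Test it with intermediate settings and a return to baseline, and apply your curve only to healthy pigs.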